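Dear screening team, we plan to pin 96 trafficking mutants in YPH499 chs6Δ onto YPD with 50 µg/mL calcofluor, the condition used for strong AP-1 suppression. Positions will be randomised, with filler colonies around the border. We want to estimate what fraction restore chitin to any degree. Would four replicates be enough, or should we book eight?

Dear colleagues, edge effects are the commonest concern, but your border and randomisation take care of them. We would question using a condition established on a strong effect to count effects of every size. Subthreshold responses can stay at background however often you repeat them. Neuroscientists meet this when an activating vector, diluted for the hippocampus, leaves infected cerebellar neurons unlit, probably because those cells need more of it.

Your partial suppressors could go equally unseen, so eight replicates might just give a more precise underestimate.

Please book four, on synthetic complete medium with 50 µg/mL calcofluor and matching dye-free plates. This medium can reveal modest restoration, probably because cells make more chitin on it. Don't substitute YPD at 100 µg/mL, which can inflate your fraction with trafficking mutants that have no additional chitin. We'll buffer with 70 mM potassium phosphate, pH 7.0, to stop precipitation. Send chs6Δ, chs6Δ apl6Δ and chs6Δ apl1Δ for a pilot, in which only the apl6Δ strain should be inhibited, and confirm hits by chitin assay before counting them.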